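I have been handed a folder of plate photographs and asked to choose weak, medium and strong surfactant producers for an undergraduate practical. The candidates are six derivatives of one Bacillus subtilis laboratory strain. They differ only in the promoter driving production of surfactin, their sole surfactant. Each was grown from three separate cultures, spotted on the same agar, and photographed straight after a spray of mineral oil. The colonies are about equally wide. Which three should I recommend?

Before I reach for the ruler, I should ask whether anything besides output could set these halos apart. A halo reflects how far a surfactant travels as well as how active it is. Among unrelated isolates with different products, a poorly soluble compound may remain by the colony and make a good producer look feeble. For such a panel I would also suspend unsprayed colonies in water and compare drop diameters on Parafilm, since that requires no movement across agar.

Here, though, only the promoter changes. That alters how much surfactin is made while leaving the product the same. Whatever limits its movement applies to all six strains, so an extract assay would have no chemical difference to uncover.

The photographs will do. I will measure the distance from each colony's edge to the outer edge of its halo, then calculate a mean and standard deviation for each strain. I will recommend one from the bottom, one from the middle and one from the top, making sure that the gaps between them exceed the variation among cultures.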